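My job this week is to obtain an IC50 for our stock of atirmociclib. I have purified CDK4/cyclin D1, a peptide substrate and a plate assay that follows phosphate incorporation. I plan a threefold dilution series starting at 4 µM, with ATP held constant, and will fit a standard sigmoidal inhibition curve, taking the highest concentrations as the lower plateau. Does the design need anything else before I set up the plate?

The 4 µM top point makes me pause. When RB-proficient prostate cancer cells spend a day at that concentration, several E2F-regulated proteins recover partly from the suppression seen at lower doses, perhaps through the drug's action on other CDKs. For a cellular titration I would want blots and DNA profiles across doses before trusting a plateau.

My wells, though, hold one purified kinase complex, and I am reading its activity directly. There are no cellular protein levels to recover and no cell cycle to redistribute. More inhibitor should mean less activity until the signal reaches background, so the ordinary sigmoid is appropriate.

1. I will choose an enzyme concentration and reaction time that keep product formation linear, using as little enzyme as gives a good signal.

2. I will make twelve threefold dilutions from 4 µM, reaching about 0.02 nM, with the same final DMSO in every well.

3. I will run each in triplicate, with vehicle wells for full activity and enzyme-free wells for background.

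4. I will preincubate enzyme and inhibitor, start the reactions with ATP and peptide, and measure initial rates.

5. I will subtract background and express each rate as a percentage of vehicle.

6. I will fit activity = bottom + (top − bottom)/(1 + ([I]/IC50)^h), where [I] is inhibitor concentration and h is the slope, then inspect the residuals and confirm that both plateaus are covered.

7. I will repeat with fresh dilutions and report the IC50 with its confidence interval and the ATP and enzyme concentrations. If it lies close to the active enzyme concentration, I will use less enzyme or a tight-binding fit, as for any potent inhibitor.

None of this calls for cell-based controls or a lower starting concentration. I will keep 4 µM as the top point and fit the standard curve.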